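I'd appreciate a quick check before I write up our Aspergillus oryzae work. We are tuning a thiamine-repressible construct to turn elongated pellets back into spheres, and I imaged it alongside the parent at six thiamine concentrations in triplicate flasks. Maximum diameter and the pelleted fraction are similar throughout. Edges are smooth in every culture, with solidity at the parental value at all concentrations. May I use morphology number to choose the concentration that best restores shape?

Yes, it suits these cultures. The score becomes misleading when normal hyphae return unevenly over a pellet's surface, pulling solidity down enough to offset a better aspect ratio. Your edges stay smooth and solidity is constant, so changes in the score will follow elongation, which is what you want to measure.

Using your usual checked outlines, compute MN = 2√A × S / (√π × D × AR) per pellet, where A is projected area, S is solidity, D is maximum diameter and AR is aspect ratio. Keep the length units consistent.

Reduce each flask to its mean, giving three replicates per strain and concentration. Graph those against thiamine, then subtract the construct's mean from the parent's at the same concentration and put a confidence interval on the difference.

Select the concentration whose difference is closest to zero. If the adjacent concentration cannot be separated from it, present both as candidates, and say whether either still falls short of the parent. With size and pelleting already alike, that single ranking is sufficient for your write-up.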